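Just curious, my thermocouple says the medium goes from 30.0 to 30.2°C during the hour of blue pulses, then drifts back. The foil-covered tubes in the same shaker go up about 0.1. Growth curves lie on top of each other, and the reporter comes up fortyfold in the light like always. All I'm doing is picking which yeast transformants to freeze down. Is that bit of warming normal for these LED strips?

Yes, that's normal for LED strips, and it's nothing to worry about. The foil-covered tubes warm by 0.1°C too, so the difference between light and dark is only about 0.1°C, far too little to stress yeast or explain a fortyfold induction. Your matching growth curves agree.

Go ahead and pick your transformants. I'd freeze two or three independent ones with low dark signal and typical induction, in 15 to 20% glycerol at -80°C, taking the cells from cultures that haven't been induced.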